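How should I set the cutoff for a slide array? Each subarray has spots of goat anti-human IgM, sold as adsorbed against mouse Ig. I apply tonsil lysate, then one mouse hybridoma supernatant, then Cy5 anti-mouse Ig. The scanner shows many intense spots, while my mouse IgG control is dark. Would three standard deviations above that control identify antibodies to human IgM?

That cutoff could pass clones whose only qualification is that they make IgM. Mouse Ig adsorbents consist mostly of IgG, so antibodies recognizing both human and mouse μ chains can survive in your printed serum. They would pull mouse IgM straight onto the spot, which an IgG control cannot show.

Print a second array with F(ab')2 anti-human IgM and develop it with labeled protein G, which sees IgG but neither species' IgM. The fragment is essential, because whole goat IgG would light up by itself. Keep your Cy5 anti-mouse readout too, as protein G can miss weak IgG hits.

Shortlist supernatants that register on both arrays and go dark without lysate. Isotype all hits, and assess any IgMs on spots of purified human IgM with no capture serum.

Reported evidence for this artifact is thin, so try your own lot with unrelated mouse IgM at a supernatant-like concentration. Cy5 signal confined to capture spots, with no lysate added, tells you that it affects your slides.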